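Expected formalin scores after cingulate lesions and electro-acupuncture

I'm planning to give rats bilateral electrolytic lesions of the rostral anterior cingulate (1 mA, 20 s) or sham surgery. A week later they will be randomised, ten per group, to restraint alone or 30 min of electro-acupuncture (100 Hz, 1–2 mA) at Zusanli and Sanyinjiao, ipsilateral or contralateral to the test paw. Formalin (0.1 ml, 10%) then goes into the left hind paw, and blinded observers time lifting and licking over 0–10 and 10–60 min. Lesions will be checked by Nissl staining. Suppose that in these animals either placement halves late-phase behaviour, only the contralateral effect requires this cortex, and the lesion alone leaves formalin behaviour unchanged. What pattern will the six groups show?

Let's follow the signal from paw to stopwatch. Formalin activates nociceptors directly, giving the early phase, and then continuing input, inflammation and spinal sensitisation produce the late phase. That input reaches the dorsal horn, where acupuncture can reduce it through segmental or descending inhibition. What remains drives lifting and licking, which we record as seconds. We'll call the late-phase score of sham-operated, restrained rats 100.

At the input, we always inject the left paw, so ipsilateral also means left leg and contralateral means right leg. Could we be seeing a left-right difference? For that to explain the pattern, one leg's stimulation would have to depend on the cingulate while the other's did not, regardless of where the pain was. Such strong asymmetry is unlikely, and our lesions are bilateral. Position relative to the injured paw is a much more natural explanation, since same-side stimulation reaches the spinal circuits receiving the formalin input. Fixing the side doesn't alter our prediction.

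At the output, could pain turn into something we don't count? A strong formalin dose can shift behaviour towards flinching or guarding, and restraint can itself dampen responses. But timing both lifting and licking captures much of that repertoire, and every group is restrained. We have also assumed that the lesion alone leaves the score unchanged and that acupuncture halves it, so neither a motor deficit nor a saturated score is hiding the effect. Finally, splitting at ten minutes leaves the early response behind in its own bin.

We therefore expect sham rats to score about 100 with restraint, 50 with ipsilateral stimulation and 50 with contralateral stimulation. Lesioned rats should score about 100, 50 and 100, respectively. This is a lesion-by-treatment interaction in which only the contralateral benefit disappears. The lesion alone should leave the early phase unchanged, while our assumptions don't specify acupuncture's effect on that phase.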